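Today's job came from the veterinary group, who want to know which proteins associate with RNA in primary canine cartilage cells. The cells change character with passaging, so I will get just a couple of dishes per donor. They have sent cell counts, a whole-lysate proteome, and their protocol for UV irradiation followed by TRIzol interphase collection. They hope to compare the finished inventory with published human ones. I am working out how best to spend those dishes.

A quick UV inventory could suggest that dog cells lack many human binders, when I had simply recovered too little to detect them. Light at 254 nm seems to link only a minority of bound molecules, and I cannot compensate with more cells.

I will spend the dishes on light fixation, which yields considerably more protein. That means 0.1% formaldehyde in PBS, 10 minutes, at room temperature, with a 5-minute quench in 125 mM glycine. Next come three rounds of interphase cleanup, methanol precipitation, resuspension, and 20 minutes at 95 °C. RNase A/T1 then frees the proteins into the organic layer of a final extraction.

Will it stay selective? It does for a handful of HEK293T markers, but I cannot assume that for cartilage cells. One batch goes to an equal-loading comparison with UV, no crosslinker and no RNase. I want SRSF1 released by digestion, without actin or histone H3.

My report will omit glycoproteins, treat absences cautiously, and call hits RNA-associated until UV shows direct binding.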